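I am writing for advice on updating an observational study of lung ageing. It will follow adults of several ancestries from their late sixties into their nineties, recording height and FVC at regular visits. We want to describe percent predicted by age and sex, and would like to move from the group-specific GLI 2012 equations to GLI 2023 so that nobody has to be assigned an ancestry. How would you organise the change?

Compare the equations over your participants' ages, sexes and heights first, and run GLI 2012 Other alongside GLI 2023.

Treating the pooled reference as a midpoint between groups fails in old age. Its predicted FVC is above all four groups after roughly 78 in women and 91 in men of average height, and earlier in taller people. Switching then lowers percent predicted for every group, including Europeans. Its predicted relative decline is also about a quarter to a third slower across your age range, which reshapes the trends you want to describe.

For each visit, compute both predicted volumes and their annual change as a percentage of predicted FVC. As a code check, expect the GLI 2023 and European curves to cross near 78 for a 163 cm woman. Convert existing scores by multiplying by old prediction / new prediction.

Other averages the four groups, needs no ancestry assignment and preserves the 2012 trajectory. It has not been shown to be more accurate, and alone it departs from ATS/ERS advice, so publish each age trend under both references.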